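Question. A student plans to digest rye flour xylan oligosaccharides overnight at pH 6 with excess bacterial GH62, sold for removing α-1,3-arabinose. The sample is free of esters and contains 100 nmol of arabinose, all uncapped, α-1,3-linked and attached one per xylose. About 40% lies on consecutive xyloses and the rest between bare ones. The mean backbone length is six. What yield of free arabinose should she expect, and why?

Model answer. Predicting 100 nmol assumes that a reagent described for a target acts on every variant of it. Recognition depends on local shape, however, and variants that present a different shape can escape, making the total read low. Some stains developed for eukaryotic actin, for instance, barely mark the actin of Asgard archaea, probably because they bind that divergent protein poorly.

In this sample the linkage is constant but its surroundings vary. If the enzyme accepts only isolated side chains, she will obtain about 60 nmol, and might wrongly decide that the sample contained less arabinose than stated.

There is a specific reason to suspect this. With grass xylan fragments, a fungal GH62 can fail to remove arabinose whose neighbouring xylose bears arabinose or methylglucuronic acid, despite ample enzyme and time, whereas GH51 succeeds. Reports from other laboratories are mixed, and her bacterial enzyme may tolerate crowding and approach 100 nmol.

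She should first compare known isolated and adjacent structures under her own conditions, then treat separate sample aliquots with GH62 and GH51. Yields near 60 and 100 nmol respectively would support blocking by neighbours.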